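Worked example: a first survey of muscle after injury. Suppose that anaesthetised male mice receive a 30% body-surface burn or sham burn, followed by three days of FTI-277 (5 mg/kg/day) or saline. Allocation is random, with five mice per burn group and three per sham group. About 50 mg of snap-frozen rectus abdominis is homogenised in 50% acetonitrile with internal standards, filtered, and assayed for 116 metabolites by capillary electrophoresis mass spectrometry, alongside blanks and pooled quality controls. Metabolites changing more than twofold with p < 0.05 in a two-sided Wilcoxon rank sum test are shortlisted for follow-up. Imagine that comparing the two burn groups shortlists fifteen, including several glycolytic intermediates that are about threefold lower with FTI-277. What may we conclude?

Let's imagine that follow-up fails to confirm the glycolytic result, although our blanks, standards and pooled controls looked fine. Those controls begin at extraction, so we work back to the interval between excision and freezing. Ischaemic or twitching muscle breaks down glycogen within seconds, and hexose phosphates can rise severalfold. That is large enough, but to create our result, the saline muscles would have to be handled consistently worse. With random allocation and the same snap-freezing procedure, we would mainly expect scatter, which hides differences. Nothing here suggests such a bias.

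Could chance have filled the list instead? With five mice against five, the smallest exact two-sided p value is about 0.008, so our threshold is reachable. If nothing changed, we would expect roughly four of 116 metabolites to pass it, and fewer to pass the twofold filter too. Fifteen is encouraging, although glycolytic intermediates move together and are not independent confirmations. Some entries may be false, which is acceptable in a shortlist.

We may conclude that FTI-277 probably lowers several glycolytic intermediate pools in this muscle of burned male mice, and that we have fifteen reasonable candidates for follow-up. Smaller pools could reflect slower supply or faster consumption, so we have not yet measured flux. The shams can suggest whether levels move towards normal, although three against three can never reach p < 0.05 in this test. Next we would confirm the candidates with targeted assays in new mice and use labelled glucose to examine flux.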